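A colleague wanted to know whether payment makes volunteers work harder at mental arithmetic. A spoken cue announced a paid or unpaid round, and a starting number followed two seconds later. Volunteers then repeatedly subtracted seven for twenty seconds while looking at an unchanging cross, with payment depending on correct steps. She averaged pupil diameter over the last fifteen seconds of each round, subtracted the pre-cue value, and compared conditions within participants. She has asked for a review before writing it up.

Pupil traces arise as a delayed, smoothed response to mental effort. When effort begins only moments before an expected target, size has little time to change, and dilation rate from about −700 to +300 ms around the target captures it better. Here, the volunteers had already been calculating for five seconds when averaging began, and they kept going throughout. Their pupils had time to catch up, so her baseline-corrected mean is appropriate. She should keep the analysis and report the average paid-minus-unpaid difference with its confidence interval.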